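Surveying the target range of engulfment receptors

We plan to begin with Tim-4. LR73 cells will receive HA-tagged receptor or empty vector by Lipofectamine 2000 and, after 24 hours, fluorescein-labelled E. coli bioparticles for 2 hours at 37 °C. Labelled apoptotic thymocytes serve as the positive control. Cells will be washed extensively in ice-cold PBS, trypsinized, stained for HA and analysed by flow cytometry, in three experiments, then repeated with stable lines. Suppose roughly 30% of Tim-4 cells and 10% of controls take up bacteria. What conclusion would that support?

If this result misled you, the likeliest culprit would be the readout, because flow cytometry counts attached bacteria along with engulfed ones. Tim-4 is a good tether, and neither empty vector nor thymocytes would expose that error. Fluorescein also dims in acidic phagosomes, favouring surface particles. However, attachment would have to explain most of a 20-point gap after extensive washing and trypsinization, which should strip much of the surface-held material. LR73 cells are also competent phagocytes with two hours to ingest what they capture. Some residual binding is plausible, but an entirely external signal is unlikely.

Overexpression might instead make the cells generally more phagocytic. That would require a tripling of uptake from a receptor that has little signalling capacity of its own and mainly captures targets for the existing machinery. Improved capture is the simpler explanation, and agreement in stable lines would exclude a transient transfection effect.

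The result would therefore support the conclusion that Tim-4 promotes phagocytosis of E. coli particles in LR73 cells, extending its range beyond apoptotic cells. Quenching an aliquot with trypan blue would cheaply confirm internalization. Identifying a bacterial ligand, or showing that macrophages need Tim-4 for this, would take separate experiments.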